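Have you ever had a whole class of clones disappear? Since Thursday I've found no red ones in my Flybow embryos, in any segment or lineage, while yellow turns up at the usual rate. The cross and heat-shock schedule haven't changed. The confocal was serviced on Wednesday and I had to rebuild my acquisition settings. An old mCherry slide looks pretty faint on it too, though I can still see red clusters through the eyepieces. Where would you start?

I'd start with the red channel settings. A faint control slide straight after a service, with red still visible by eye, points to the confocal's excitation or detection path. Your clones are probably still there.

Put the old mCherry slide on and check these in order:

1. Reload the settings from a good image taken before Wednesday, using the software's reuse function or the file's metadata. If red comes back, something was lost in the rebuild.
2. Check that the 561 nm laser (or your usual red excitation line) is enabled in that sequential track, with the matching dichroic. Using 514 nm excites mCherry poorly.
3. Collect roughly 580 to 650 nm, with the pinhole at 1 Airy unit and your previous detector, gain and offset. A window meant for far-red dyes misses much of the signal.
4. If the original settings still give a faint image, ask the facility to measure laser power at the objective and check alignment. Send the engineer your before and after images, since the service may have left a fault.

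The quickest confirmation is to image a recent embryo on another confocal, which also keeps you working during any repair. Once red is back, save the configuration and reimage whatever you've kept since Thursday. Leave those sessions out of your color frequencies until then.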